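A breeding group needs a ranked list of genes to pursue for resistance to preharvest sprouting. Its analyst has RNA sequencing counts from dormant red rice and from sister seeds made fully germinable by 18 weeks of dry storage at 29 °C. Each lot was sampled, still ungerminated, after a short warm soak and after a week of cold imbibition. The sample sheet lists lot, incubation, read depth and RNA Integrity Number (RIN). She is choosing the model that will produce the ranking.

Start with how the samples were made. Let A equal 1 for stored seeds and 0 for dormant seeds. Warm storage releases dormancy but can also lower RIN, and the gap persists through early imbibition. Therefore,

RIN = r − dA + e,

where r is the dormant mean, e is replicate scatter, and d may be about 2. Estimate d from the sample sheet.

Within one incubation, write a gene's log expression as y = m + bA + c(RIN). Substitution gives

y = (m + cr) + (b − cd)A + ce.

The difference between lots thus estimates b − cd. Only the small scatter e separates biology, b, from degradation, c. Routinely including RIN therefore makes b imprecise and can bury good candidates, while filtering at 7 may delete every stored sample.

Instead, retain those samples, fit lot, incubation and their interaction, and confirm that both stored groups have similar RINs. Then calculate

(stored − dormant, warm) − (stored − dormant, cold).

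The shared cd term approximately cancels. Rank by the warm contrast, trusting most the genes this check supports. Transcript-specific bias remains possible, and raised respiratory or fermentation genes may reflect recovery from storage.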